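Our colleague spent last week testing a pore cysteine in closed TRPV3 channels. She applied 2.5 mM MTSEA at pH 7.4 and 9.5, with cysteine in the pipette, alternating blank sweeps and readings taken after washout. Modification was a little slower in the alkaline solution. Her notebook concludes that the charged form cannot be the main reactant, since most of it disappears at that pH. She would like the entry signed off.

The controls are sound, but one total concentration cannot support this conclusion. She has assumed τ = 1/(kC), whereas pore modification can approach a floor described by τ ≈ τmin × (1 + K/C). Here C is the active concentration and K gives half the maximal rate. Starting well above K, removing nine tenths of the active form may merely double τ. A slow step exposing the cysteine would explain this, and would also leave little benefit from extra thiolate. That mechanism is tentative, and saturation needs testing at each site.

She should add 0.1 mM at both pH values, keeping her controls. Much less than 25-fold slowing at fixed pH would indicate saturation. She should then calculate the charged fraction from each measured pH as 1/(1 + 10^(pH − 8.5)) and graph τ against inverse charged and inverse neutral concentration, with free intercepts. The better candidate gives a single rising line with the conditions correctly ranked. Its intercept estimates τmin, and slope over intercept estimates K. Should both fail, she needs to examine hydrolysis, thiol ionization and pH effects on gating.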